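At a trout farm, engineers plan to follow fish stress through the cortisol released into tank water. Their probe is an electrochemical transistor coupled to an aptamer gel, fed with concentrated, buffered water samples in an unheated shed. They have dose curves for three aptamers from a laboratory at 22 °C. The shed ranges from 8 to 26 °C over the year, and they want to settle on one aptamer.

Model the response as bound fraction times the effect of refolding: R = Rmax(T)·c/(KD + c), for free cortisol c and apparent dissociation constant KD. Refolding evidently changes capacitance, which lets neutral cortisol register. Because temperature T alters the starting fold, Rmax can cross zero while binding continues. Curves from 22 °C therefore cannot establish winter's polarity. Titrate each aptamer at controlled steps of about 4 °C across 8–26 °C, recording signed changes from each step's blank. Pick one that stays strong without flipping, or thermostat the probe. Reversal is not universal, so only measurement will tell.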